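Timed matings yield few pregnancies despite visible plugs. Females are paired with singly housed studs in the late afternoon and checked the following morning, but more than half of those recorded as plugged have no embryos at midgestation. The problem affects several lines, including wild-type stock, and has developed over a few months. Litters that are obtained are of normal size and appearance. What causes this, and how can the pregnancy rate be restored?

My best bet is tired or ageing studs, since shared males would explain a gradual decline across lines, and a male can still plug when his sperm count is poor. Normal litters suggest that pregnancies are failing to start or being lost whole very early. In order of likelihood, I would consider these causes:

1. The studs are old or overused. Replace those older than about eight to ten months with proven males of three to six months, and rest each for at least three days after a plug, ideally a week.
2. Something is disturbing early pregnancy. Ask what changed a few months ago, particularly building work, vibration or light at night. Check the actual light cycle with a logger, and move cages to a quiet rack.
3. Plugged females are meeting unfamiliar males or their scent, which can block implantation. House them with familiar females away from studs, change gloves between cages, and minimise handling for five days.
4. The females are too old or heavy, or are mating outside estrus. Use animals of 8 to 16 weeks with a swollen, pink, moist vaginal opening. Soiled male bedding given three days before pairing helps synchronise them.
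5. Plug scoring has drifted, especially if someone new is checking. Have an experienced person confirm plugs with a blunt probe for a week.

The quickest test is to sort your records by stud, his age and rest interval, female age and checker. Then pair young females with existing or young proven males, aiming for ten plugs per group. Recovery with new males implicates the studs. If both groups fail, flush a few oviducts at E1.5. Unfertilised eggs point to mating or sperm problems, whereas two-cell embryos point to later loss. In that case, try another room, ask the vet to review health and diet, and buy timed-pregnant wild types meanwhile.

Expect roughly 80% of plugs to yield pregnancies, somewhat fewer in C57BL/6. Weigh females at plugging, because a gain of about 2 g by E8.5 usually indicates pregnancy and lets you reuse the others.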